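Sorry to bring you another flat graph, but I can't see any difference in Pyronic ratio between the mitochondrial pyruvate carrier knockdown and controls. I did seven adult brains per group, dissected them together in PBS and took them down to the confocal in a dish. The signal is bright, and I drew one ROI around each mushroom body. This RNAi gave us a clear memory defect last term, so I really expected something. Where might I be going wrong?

My first suspect is the wait in PBS. It has no sugar, so brains waiting in it run down their fuel, and pyruvate may fall to a similar low level in both groups. Dissect each brain just before imaging in adult haemolymph-like saline with calcium, magnesium and sugar (5 mM trehalose plus 5 mM glucose is a reasonable start). Allow ten minutes to settle, and alternate genotypes. If you need to dissect in batches, put each brain straight from PBS into ice-cold 4% paraformaldehyde for a set 30 to 45 minutes, then rinse, mount and image. Resting Pyronic differences can survive this but may shrink, so check that pyruvate added before fixation still lowers YFP/CFP.

Next, check that the sensor responds, because brightness doesn't tell you that. Add 10 mM pyruvate to a few fresh controls and a few left in PBS. A clear change in both means the sensor works and has room to rise, and lower starting pyruvate (higher YFP/CFP) in PBS supports starvation. If neither responds, check your channels, background subtraction and detector saturation.

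Resting pyruvate may also be unchanged despite a working knockdown, since the excess can become lactate or alanine. Flux in live brains is the better test. Record a baseline, block respiration with about 5 mM sodium azide, and compare how quickly pyruvate accumulates. Reduced mitochondrial uptake should give a slower rise. Azide is very toxic, so keep it away from acid and collect the waste.

Finally, a whole mushroom body ROI can dilute a local effect, so reanalyse the vertical and medial lobes separately. If everything stays flat, confirm the knockdown with the same driver, temperature and induction as last term, since an extra UAS transgene can weaken it.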